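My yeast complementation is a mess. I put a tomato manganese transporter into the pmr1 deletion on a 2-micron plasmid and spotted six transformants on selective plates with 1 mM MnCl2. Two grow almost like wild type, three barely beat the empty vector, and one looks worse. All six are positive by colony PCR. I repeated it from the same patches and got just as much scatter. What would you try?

I'd move to a CEN plasmid with a moderate promoter such as ADH1. Copy number varies widely with 2-micron plasmids, and too much transporter can be toxic, which would explain the clone that grows worse than empty vector. Your two good growers could also carry suppressors or altered plasmids. Reusing the patches preserves those differences, and colony PCR won't reveal them.

1. Transform freshly streaked pmr1 with the CEN and 2-micron versions, empty vector and, ideally, yeast PMR1. Adding 10 mM CaCl2 to maintenance plates supports the mutant and eases selection for suppressors.
2. Grow eight new transformants of each to log phase in selective medium, wash, adjust to OD600 0.5 and spot tenfold dilutions on 0, 0.25, 0.5, 1 and 2 mM MnCl2. Poor growth without added manganese suggests toxicity, while uniform CEN rescue points to dosage.
3. Meanwhile, cure the two good growers of their plasmid, using 5-FOA if it carries URA3. This is your quickest decisive test, since tolerance that persists is a host mutation. If it disappears, recover the plasmids from the original clones, sequence and retransform.
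4. Streak the original six on glycerol to check whether the weak ones are petites.

If CEN gives no rescue, try inducible expression and check localization, removing any predicted plastid transit peptide.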